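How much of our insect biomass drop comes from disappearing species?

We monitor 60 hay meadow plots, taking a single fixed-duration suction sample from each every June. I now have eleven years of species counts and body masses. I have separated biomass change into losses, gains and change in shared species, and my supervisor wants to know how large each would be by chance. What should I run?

The usual choice is to pool two years and reshuffle individuals, keeping each year's total. That tests relative abundances. If every species declined by the same fraction, the shuffle would reproduce the whole drop and label it chance. It also mixes real turnover into the baseline. Get your baseline from within each sample, where no time has passed.

1. For a sample of N individuals, draw k from a Poisson distribution with mean N/2, redrawing if either half would be empty. Put k random individuals, without replacement, in A and the remainder in B.

2. Partition A against B and the reverse. Loss is minus the biomass of species only in the first, gain is the biomass of those only in the second, and shared species account for the remaining change. These are your lag-zero controls.

3. Compare years with those same halves, A to A and B to B. This matters because halves miss more species than whole samples. Report biomass per half-sample.

4. Use several starting years, say the first five, keeping lags with at least two year pairs. Try other starting windows too.

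5. Regress each component on lag, controls included, with random effects for plot, starting year and comparison year. Use sign(x)√|x| if residuals are heavy-tailed. Departure from lag zero is your signal.

6. Fit 1,000 random subsets, each using any plot-year only once. Report the median and the 2.5th and 97.5th percentiles.

Afterwards, refit without the controls, and without species found in under 10% or 30% of plots. Plot the controls and coverage, roughly 1 − singletons/N, by year to spot shifting noise.

Evidence that halves mimic field replicates is thin, and clumping could make them too alike, so compare with any real duplicates. Weather effects on catchability remain, and a lost species may just be too scarce to catch.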